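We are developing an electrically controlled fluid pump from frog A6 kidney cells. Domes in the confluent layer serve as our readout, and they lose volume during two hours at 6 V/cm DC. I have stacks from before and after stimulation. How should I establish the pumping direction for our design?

Reading shrinkage as outward pumping is customary, but field-driven migration of the surrounding sheet can deflate domes that would otherwise fill. Track your sheet, and if it moves, titrate the PI3K inhibitor LY294002 until it stalls. Try 25 µM first, as excess can reverse migration. Analyze only domes whose surroundings stay within a speed cutoff set from shams, blind to volume, and compare them with drug-treated shams. Expect filling, but the evidence comes from one cell line, so check that your domes switch from shrinking to swelling as local speed drops.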